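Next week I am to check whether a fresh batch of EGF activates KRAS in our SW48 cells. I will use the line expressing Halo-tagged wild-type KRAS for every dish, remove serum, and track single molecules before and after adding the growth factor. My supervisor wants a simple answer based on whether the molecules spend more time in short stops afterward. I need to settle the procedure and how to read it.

My first thought is whether stopping can stand in for activity in these cells. It can mislead when dominant-negative S17N is the negative control. After EGF, that inactive mutant is trapped more than wild-type or oncogenic KRAS, perhaps through its tight association with the exchange factor SOS1. Other groups' results are split, so if I were using it, I would first check it beside wild-type and an active mutant.

But every dish here contains the wild-type construct, and I am comparing that protein with itself. Its trapping and its GTP loading both rise after EGF. Starved, unstimulated wild-type has low activity and low trapping, so my first recording already supplies a suitable reference.

The ordinary procedure will do:

1. I will label sparsely enough to follow individual molecules and choose about 20 cells with similar expression, spread over enough dishes to keep the timing consistent.
2. I will starve them of serum for 1 hour to lower background signaling.
3. I will record the unstimulated movies, add EGF to 10 nM, and record again at 3.5 minutes, holding temperature, illumination and frame rate constant.
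4. I will detect stops with the same settings in both sets of movies, and divide stopped time by total tracked time for each cell.
5. I will subtract each cell's starting fraction from its stimulated fraction and see whether the change is consistent across dishes.

There is no mutant baseline to validate, so extra constructs would add work without helping to answer my supervisor's question. I will run the experiment as planned and report a clear rise in trapping as activation of KRAS by the new batch.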